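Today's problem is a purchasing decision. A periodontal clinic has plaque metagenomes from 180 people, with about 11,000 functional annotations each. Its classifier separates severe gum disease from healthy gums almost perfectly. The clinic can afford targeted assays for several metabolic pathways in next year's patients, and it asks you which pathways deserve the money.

Most of you would rank by SHAP, prune until accuracy peaks, and map the features common to every split onto pathways. But a handful of annotations can sustain such easy separation, so entire informative pathways could disappear unnoticed. Unstable rankings can then empty the intersection altogether.

Secure the list before spending anything. In each of ten train/test splits, average normalized Gini importance across 20 forests, varying the seed and validation holdout. Cut at the knee, where the descending curve sags farthest below its end-to-end line. Repeat with the retained annotations, five rounds at most, saving everything.

Now read median AUC alongside the number selected in all ten splits. If the winning round leaves very few, inspect rounds one and two before mapping pathways. Check that test AUC stays near the unpruned model's.

Averaged Gini can be more reproducible than SHAP, though reports conflict, so count selections under both on the same splits. Neither proves biological relevance. Next year's patients must supply the independent confirmation.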